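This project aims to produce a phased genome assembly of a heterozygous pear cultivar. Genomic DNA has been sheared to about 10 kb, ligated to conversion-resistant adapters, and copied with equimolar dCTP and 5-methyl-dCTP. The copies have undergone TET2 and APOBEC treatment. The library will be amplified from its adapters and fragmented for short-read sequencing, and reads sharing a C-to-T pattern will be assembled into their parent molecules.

**Amplification.** The adapter PCR will also contain 5-methyl-dCTP. Conventional dNTPs risk yielding few complete copies of long converted inserts, a loss that analysis cannot repair. The modified nucleotide can restore amplification without altering base pairing. Initial concentrations will be 100 µM for both 5-methyl-dCTP and dCTP, and 200 µM for each remaining nucleotide. The long-range polymerase must be compatible with both uracil and the analogue.

**Pilot.** Because the benefit is not established for whole-genome libraries, we will amplify matched aliquots with and without the additive, extending for 10–15 minutes at 65–68 °C. Size profiles taken across cycles 15–30 will identify the condition and minimum cycle number providing enough 10 kb material. Poor recovery will prompt titration of the methylated share before any change in extension temperature.

**Assembly.** We will require approximately 40–60% cytosine conversion and target at least 100-fold coverage per template. An unconverted library will supply the original bases. Molecules showing internal haplotype switches will be flagged as chimeras, and each haplotype consensus will draw on at least ten distinct patterns.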